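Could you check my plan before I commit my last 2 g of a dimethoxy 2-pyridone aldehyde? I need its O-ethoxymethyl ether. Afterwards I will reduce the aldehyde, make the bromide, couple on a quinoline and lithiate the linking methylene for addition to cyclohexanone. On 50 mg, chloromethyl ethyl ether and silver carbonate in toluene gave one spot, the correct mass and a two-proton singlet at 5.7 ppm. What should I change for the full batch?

Hold back the batch, because your product is probably protected on nitrogen. Silver in a non-polar solvent favours oxygen with ordinary alkyl halides, but with this reagent and a methoxy-substituted pyridone it can give the N-isomer exclusively. Both isomers fit your mass and singlet.

First record a carbon spectrum of the sample. The methylene between the two heteroatoms should appear near 91 ppm in the O-ether and at about 71–78 ppm in the N-isomer. HMBC correlations from its protons to both ring carbons flanking nitrogen confirm N-protection.

Unless that shows the O-ether, change both base and solvent, since a non-polar solvent can favour nitrogen even without silver.

1. Dissolve a small portion of pyridone in dry DMF at about 0.3 M.
2. Add 2 equivalents of diisopropylethylamine (DIPEA), then 3 equivalents of chloromethyl ethyl ether. Handle the latter in a fume hood as a volatile carcinogen.
3. Stir for about 3 hours at room temperature.
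4. Add water, extract with ethyl acetate and measure the crude isomer ratio by NMR. Hope for roughly 4:1 in favour of oxygen.
5. Separate on silica, starting with 9:1 hexanes/ethyl acetate, and confirm the carbon shift before scaling up.

If the ratio disappoints, adjust solvent polarity first. Keep the protection at the aldehyde stage, because the O-ether tolerates reduction, bromide formation and Suzuki coupling.

For the eventual addition, use 1.2 equivalents of LDA in THF at −78 °C for 90 minutes, then add the ketone and allow 5 hours. This is where the isomer matters. N-protected material can develop the usual wine-purple colour and still give no adduct, presumably because its anion is too stabilised.

The evidence for these preferences is narrow, so check the addition on a small portion too.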